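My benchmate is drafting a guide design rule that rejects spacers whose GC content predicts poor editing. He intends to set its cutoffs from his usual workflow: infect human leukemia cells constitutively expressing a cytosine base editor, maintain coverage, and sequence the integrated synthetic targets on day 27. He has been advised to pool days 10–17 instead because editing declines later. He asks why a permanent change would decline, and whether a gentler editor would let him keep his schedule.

The edited fraction depends on which cells multiply, so it can shrink without any edit being reversed. In these screens it does shrink: average editing and replicate agreement fall from about three weeks after infection. Maintaining coverage limits drift but leaves selection free to act.

What drives the change is unsettled. The editor may be toxic, or subclones with weak or silenced expression may expand for unrelated reasons, in which case a gentler editor might not help. Choosing harvests by time course works under either explanation.

As drafted, his workflow would set GC cutoffs from lowered, noisier efficiencies and risk rejecting useful spacers. He should infect two replicates separately and freeze pellets every three or four days, including days 10, 14 and 17. Mean editing, replicate correlation at positions 4–8, and correlation between days will mark the stable window. After removing guides below 100 reads in any retained sample, he should sum across that window within replicates, recheck agreement, and merge them. My recommendation is to fit the cutoffs to pooled days 10–17 and drop day 27.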